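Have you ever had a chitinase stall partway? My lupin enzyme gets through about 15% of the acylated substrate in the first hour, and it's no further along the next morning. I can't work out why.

My first bet is that the enzyme dies during that hour, followed by only 15% of the substrate being cleavable. Split a stalled reaction three ways, adding fresh enzyme, fresh substrate or buffer, and measure product an hour later.

- If enzyme restarts it, suspect inactivation or adsorption. Use 0.1 mg/mL BSA, low-binding tubes and 25 °C, with repeated additions as a fallback.
- If only substrate restarts it, the remainder is resistant or aggregated. Check by HPLC or MS whether just one species disappears, in which case you need to enrich it. Otherwise, try tenfold less substrate with 2 to 5% DMSO.
- If neither works, check for pH drift, then test product inhibition by spiking products into a fresh reaction. Stronger buffer fixes the former, and dilution eases the latter.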